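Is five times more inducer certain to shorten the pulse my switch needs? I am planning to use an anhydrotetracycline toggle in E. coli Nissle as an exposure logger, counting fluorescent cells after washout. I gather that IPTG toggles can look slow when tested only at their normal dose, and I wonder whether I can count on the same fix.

A quick answer from one concentration, normal or raised, would pass off the minimum at that dose as the limit of your circuit. And no, the fix is not certain for you.

It is dependable for pTAK117 in E. coli PB103 in LB at 31°C. The 2 mM IPTG that suits continuous induction can exaggerate that switch's minimum more than twofold, whereas 10 mM turns on something like a third to a half of cells with a half-hour exposure. An anhydrotetracycline toggle, however, can record 15 minutes with no increase, though concentration may still affect its minimum.

Give halves of one culture your normal dose and five times that, sampling at 30 minutes and one, two and four hours. Add a 15-minute sample for your inducer. Wash twice, grow three hours without inducer, and look for growth impairment. Score 500 or more cells each against an uninduced threshold, with continuous and feedback-free controls alongside.

Map concentration against time if the increase speeds switching. If it doesn't, try one stronger dose before staying with your own. Either way, publish the minimum together with its concentration.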